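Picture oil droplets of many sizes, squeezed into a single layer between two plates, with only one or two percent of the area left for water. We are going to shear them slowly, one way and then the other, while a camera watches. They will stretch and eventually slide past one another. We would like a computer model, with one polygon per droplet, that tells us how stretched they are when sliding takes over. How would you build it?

You have to tell the computer when to switch neighbors. Princen's answer is to switch when two water-filled corners touch. Their centers are then separated by ℓ = α√((1−φ)/ρ), where φ is the oil fraction, ρ counts droplets per area, and α is about 2. That is the right baseline for ideal, ordered, identical, nonsticky droplets. For ours, it gives the right trend and the wrong numbers.

So let the experiment choose α. Track the droplets, and plot the fraction of shear that goes into deforming them against their elongation along the shear. Where it crosses one half, you have the yield elongation. Tune α to match, and expect it to roughly double. Watch ℓ√ρ, though, because simulations start breaking at 0.3. At our packings, that can stop you short of the best fit.

It does look as if contacts collapse before the corners meet, but that impression comes from eyeballed frames and a roundabout fit. Until a much faster camera settles it, fit α within the stable range and present it as a model calibration.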